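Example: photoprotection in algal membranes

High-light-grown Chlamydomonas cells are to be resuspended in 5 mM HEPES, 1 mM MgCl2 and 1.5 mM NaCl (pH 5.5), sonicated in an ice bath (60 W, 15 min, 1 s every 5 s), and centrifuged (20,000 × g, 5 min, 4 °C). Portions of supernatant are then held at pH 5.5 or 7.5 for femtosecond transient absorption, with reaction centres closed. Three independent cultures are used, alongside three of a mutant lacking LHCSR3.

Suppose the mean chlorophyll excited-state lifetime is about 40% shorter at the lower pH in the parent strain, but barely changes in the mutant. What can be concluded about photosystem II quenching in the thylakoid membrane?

Let's follow an antenna complex. It starts in a membrane stocked with LHCSR3, then experiences three minutes of sonication, spread over fifteen on ice. Large pieces pellet, leaving small membrane fragments. The cell's proton gradient is lost, but LHCSR3 remains, and our buffer now sets the pH it senses.

Could our antenna have been torn from photosystem II? Without detergent, sonication mostly breaks membranes into patches that keep their proteins together. Some antennae may disconnect and shift the absolute lifetimes, but both pH portions come from the same sonicate. To create a 40% difference, damaged material would have to contribute heavily, respond to pH and do so only when LHCSR3 is present. The nearly unchanged mutant argues against general damage or acid-induced aggregation.

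Next our antenna absorbs a laser pulse. Reaction centres are closed at both pH values, so photochemical trapping should be similar. Two excitations could meet and annihilate, which calls for low pulse energies, but at matched excitation that would also affect the mutant and is unlikely to produce this pattern.

We can conclude that low pH switches on LHCSR3-dependent quenching in these thylakoid fragments, consistent with qE in the photosystem II antenna. A lifetime falling to 0.6 of its reference means roughly 1.7 times faster effective decay, or an NPQ-like value near 0.7. That is an average over the recovered membranes, including photosystem I, so it need not equal whole-cell NPQ, and it does not identify the quenching pigment or mechanism.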